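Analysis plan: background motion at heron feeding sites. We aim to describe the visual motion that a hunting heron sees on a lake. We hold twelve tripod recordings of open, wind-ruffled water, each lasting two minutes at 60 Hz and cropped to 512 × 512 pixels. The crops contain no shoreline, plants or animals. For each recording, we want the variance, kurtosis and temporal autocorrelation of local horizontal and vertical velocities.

**Tracker.** We will use Kanade-Lucas-Tomasi point tracking with a 129 × 129 window and one pyramid level, accepting the extra computing time. This is the most consequential choice. Although local velocities seem to call for small patches, even the default of 31 × 31 with three levels can jump falsely on water, probably by confusing similar, changing ripples. Such errors would raise variance and kurtosis and lower autocorrelation, distorting all three outcomes. A wide patch combines many ripples, while a single level restricts the search to the vicinity.

**Exclusions.** The maximum forward-backward error will be 8 pixels, because a 0.25-pixel cutoff could eliminate most trajectories.

**Sampling.** We will seed minimum-eigenvalue features at the centers of many intervals and track 32 frames forward and 32 backward. Starting centrally yields more complete trajectories from short-lived ripples.

**Statistics.** Velocity will be v(t) = x(t+1) − x(t) for each axis. Within a recording, we will subtract the mean pooled over all trajectories and then compute the three outcomes. Centering trajectories individually would introduce spurious negative correlation at long lags.

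**Validation.** Support for these settings is qualitative and limited to a few movies. Before the main run, we will therefore process one excerpt at widths of 31, 65 and 129 pixels, view the tracks over the footage, inspect velocities for lone spikes and tabulate track survival. A narrower window will be adopted only if false jumps are just as rare. A second level will be added only if the tracker falls behind real movement.

**Interpretation.** Our estimates will describe motion in the image, which need not equal water velocity. We will state that fine motion is averaged out, that overlapping patches give dependent measurements, and that selecting successful tracks tends to bias variance and kurtosis downward.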